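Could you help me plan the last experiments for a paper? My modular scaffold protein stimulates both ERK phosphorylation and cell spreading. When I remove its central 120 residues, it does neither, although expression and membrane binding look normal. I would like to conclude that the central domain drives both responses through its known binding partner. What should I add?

Establish the location before naming a partner. Your deletion could have disabled an intact neighbor while sparing expression and membrane binding. Cover the domain and both flanks with gapless deletions of 10 to 25 residues, and test fragments lacking the domain. If only a flanking deletion abolishes a response and a fragment containing that flank works alone, assign that response to the flank.

Wherever a small deletion abolishes activity, substitute scrambled or unrelated sequence of equal length. Assess ERK and spreading separately. A response that returns probably needs the segment for spacing, whereas one that stays absent probably needs its sequence.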